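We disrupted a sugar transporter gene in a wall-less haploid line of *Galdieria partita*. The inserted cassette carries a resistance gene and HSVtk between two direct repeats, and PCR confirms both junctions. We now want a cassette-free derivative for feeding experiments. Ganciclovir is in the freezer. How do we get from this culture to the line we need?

Repeats recombine rarely, leaving a small marker-free fraction f. If those cells multiply by a factor R during treatment and carriers by M, their share becomes fR/[fR + (1 − f)M]. Recovery therefore requires M to be far below R.

Ganciclovir fails that requirement in CAT–HSVtk *Cyanidiococcus*, where carriers keep dividing and 5-fluoro-2′-deoxyuridine is needed instead. This host is *Galdieria partita*, in which ganciclovir works. Withdraw the selection antibiotic, apply ganciclovir as usual alongside wild-type and untreated controls, and confirm excision in cloned survivors by PCR.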